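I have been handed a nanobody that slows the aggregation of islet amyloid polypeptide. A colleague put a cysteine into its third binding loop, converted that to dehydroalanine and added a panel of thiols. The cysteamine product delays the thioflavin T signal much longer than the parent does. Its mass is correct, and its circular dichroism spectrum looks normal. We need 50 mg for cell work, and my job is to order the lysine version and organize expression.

I can order the gene, but I should plan on the lysine mutant losing the improvement. It could even be worse than the parent, since binding loops can be intolerant of substitution.

The side chains are similar, but dehydroalanine has no stereocenter at the alpha carbon, and adding a thiol gives both D and L residues. A ribosome will give me only L. Our activity might belong to the D form, or to a loop that shifted during the reactions. Neither explanation is established, and our mass and spectrum exclude neither. Evidence on how often transfer fails is thin, so I need to test our own protein.

1. I will put the parent, the adduct, the lysine mutant and chemically treated lysine mutant in one dilution series. This comparison matters most. The last sample asks whether treatment alone produces the gain.
2. I will install cysteamine at neighboring positions to look for a general charge effect. I will also confirm that treatment leaves the parent's mass unchanged, in case its disulfide reacts.
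3. I will fit unseeded curves for k₊kₙ and k₊k₂, the products of the elongation constant with the primary and secondary nucleation constants. About 30% preformed seeds will isolate elongation. We switch to lysine only if dose response and mechanism both match.
4. Meanwhile, I will budget for modifying the cysteine precursor. The small-scale recipe uses reduced, desalted protein at 75–100 μM with 500 equivalents of 2,5-dibromohexanediamide for five hours at pH 8 and 37°C, then 500–1,000 equivalents of cysteamine for about an hour. LC-MS will set the timing. Each larger batch needs reassaying, because mass cannot show the epimer ratio.
5. For more potency, I will try close relatives such as dimethylated cysteamine.

If time allows, alkylating the precursor with 2-bromoethylamine would give the same side chain purely as L, an untested but reasonable probe of the cause.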